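When an inhibitor acts on two processes that both shape a measurement, their combined effect is easily charged to the one on its label. The error can even reverse the apparent role of the target.

Aminooxyacetate, for example, is used to inhibit bacterial production of hydrogen sulfide, yet treated cultures can release more gas. It probably also inhibits sulfide-consuming enzymes that share its target's cofactor. Gas release is a balance, and weakening the side that opposes it raises the total.

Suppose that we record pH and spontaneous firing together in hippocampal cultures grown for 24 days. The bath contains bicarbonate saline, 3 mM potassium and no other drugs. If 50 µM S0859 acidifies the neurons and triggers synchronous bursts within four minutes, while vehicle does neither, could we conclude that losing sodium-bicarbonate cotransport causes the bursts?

Firing is also a balance, probed here with a single blocker. Glutamatergic excitation corresponds to sulfide production, and GABAergic inhibition to its consumption. If inhibition fails, bursting will be blamed on the transporter, whatever its true role. Acidification settles nothing, since both actions can occur together.

The bacterial case only suggests where to look. The particular fact, though the evidence is limited, is that 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes without inhibiting glutamatergic currents. Evoke responses with 30 µM isoguvacine in tetrodotoxin, at several voltages, with defined chloride and strongly buffered pH. Calculate the fraction blocked as 1 − g_drug/g_baseline, where g is conductance, and compare it with vehicle rundown. Attribute the bursts to cotransport only if they also follow a genetic manipulation that slows pH recovery and preserves that conductance.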